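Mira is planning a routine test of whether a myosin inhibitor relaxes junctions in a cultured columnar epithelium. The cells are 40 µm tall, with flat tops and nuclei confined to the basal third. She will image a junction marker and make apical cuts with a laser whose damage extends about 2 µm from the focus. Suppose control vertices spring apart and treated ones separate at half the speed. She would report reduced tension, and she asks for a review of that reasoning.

A hasty review would reject a sound result because Mira has no nuclear marker. That objection belongs to tissues such as the fully elongated fly amnioserosa, where nuclei lie close beneath junctions. There, cuts usually draw the surroundings inward, and the occasional outward movement is associated with a nuclear hit, on correlational evidence.

Mira's nuclei lie more than 25 µm below the apical surface, while her laser damage reaches only about 2 µm. She cannot strike a nucleus with these cuts. Nor are her junctions draped over bulging nuclei, since the cell tops are flat and the nuclei sit at the opposite end. Neither proposed explanation for the amnioserosa response applies.

Her ordinary analysis is appropriate. She should track both vertices, plot their separation against time, and take the initial slope for each cut. Comparing those slopes across independent cultures gives relative tension, with the usual assumption of similar drag. She should proceed with the junction marker alone and, if the speed halves, report that the inhibitor reduces junctional tension.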